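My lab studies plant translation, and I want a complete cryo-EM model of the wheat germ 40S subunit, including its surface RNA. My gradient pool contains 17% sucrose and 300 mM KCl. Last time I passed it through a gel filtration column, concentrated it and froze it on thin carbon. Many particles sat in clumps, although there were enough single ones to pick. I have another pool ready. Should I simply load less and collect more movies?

I would change the exchange first. Your column removed the sucrose, which may protect isolated subunits at the concentrator membrane or air–water interface. Even the single particles could have damaged surface RNA, and more movies cannot repair that.

Mix one volume of pool with five volumes of 11% sucrose, 60 mM KCl, 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT. You will then have 12% sucrose and 100 mM KCl. Take this directly to about 2 µM in a centrifugal filter. At the plunger, add one part stock to nine parts sugar-free grid buffer, giving 200 nM subunits in 1.2% sucrose. Keep using carbon, although it may not protect them on its own.

These amounts rest on limited experience with human 60S, so verify them for wheat. Freeze grids with somewhat more and less sucrose at the same particle concentration, and compare clustering and contrast. Judge surface RNA separately from core resolution, using equal particle counts and maps filtered near 6 Å. Density that appears with more sucrose was probably being lost during preparation.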